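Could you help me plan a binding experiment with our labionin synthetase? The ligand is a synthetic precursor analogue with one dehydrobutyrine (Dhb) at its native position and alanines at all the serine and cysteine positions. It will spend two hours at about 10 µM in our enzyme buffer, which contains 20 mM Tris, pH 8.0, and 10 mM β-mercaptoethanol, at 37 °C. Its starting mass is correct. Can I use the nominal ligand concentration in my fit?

Most people would keep the buffer, assume that the Dhb survives, and confirm it with one mass spectrum. That is the right plan here. Serious thiol addition becomes a concern when labionin has formed and holds Dhb in the ring beside its central residue, which can activate it enough to lose about half in two hours. Your alanines remove the residues needed for that ring. The Dhb will stay in a linear chain, where it is a poor Michael acceptor.

First, determine the stock concentration as you normally would and set up the binding series.

Second, incubate a spare aliquot of ligand in the same buffer for the full two hours, and run it on LC-MS beside a fresh aliquot.

Third, look for a peak 78.01 Da above the parent. Its area divided by the sum of both areas estimates the fraction lost, provided that they ionize similarly. Expect little or none.

With that routine check passed, fit your data using the nominal total concentration. You need neither a different reductant nor a decay correction.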